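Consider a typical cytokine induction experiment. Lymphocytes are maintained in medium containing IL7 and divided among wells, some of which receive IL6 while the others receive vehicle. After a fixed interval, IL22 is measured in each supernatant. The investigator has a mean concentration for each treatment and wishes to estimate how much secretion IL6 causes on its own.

Write the mean IL22 at a given IL6 dose as

Y(x, z) = b + ax + cz + dxz,

where x and z equal 1 when IL6 and IL7, respectively, are present, and 0 otherwise. Here b is background, a and c are the separate effects, and d is their interaction.

The experiment fixes z at 1, so subtracting its control gives Y(1,1) − Y(0,1) = a + d. The wanted quantity is a. A low control reading shows only that b + c is small and places no limit on d. IL7 can behave this way, although the evidence is confined to one mouse T cell line.

Separating the terms requires wells with z = 0. Therefore wash out IL7 and run all four combinations. Then a = Y(1,0) − Y(0,0), and d is the original difference minus a. Repeat with independent preparations, including submaximal IL6 doses because saturation can conceal d.

Finally, Y depends on cell number as well as secretion, so better survival can itself make d positive. Recalculate per viable cell, and verify that IL7-free cells still respond to a known inducer.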